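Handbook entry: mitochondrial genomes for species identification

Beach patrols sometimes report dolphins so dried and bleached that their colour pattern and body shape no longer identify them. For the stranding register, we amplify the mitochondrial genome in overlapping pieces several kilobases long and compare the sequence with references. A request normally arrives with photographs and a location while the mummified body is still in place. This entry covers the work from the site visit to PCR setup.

1. Cut deep back muscle from below and behind the dorsal fin. Long PCR needs unbroken template, and this protected tissue can hold longer DNA than skin, which probably suffers more from exposure.
2. Seal it in a bag and freeze it at −20 °C. Add no ethanol, because muscle from such carcasses tends to keep its integrity better frozen than in ethanol at room temperature.
3. Collect enough to extract several times, since recovery is often low and differs between neighbouring pieces.
4. Place some skin in 96% ethanol. Muscle's advantage is thinly documented and not found by every laboratory, so you need a comparison.
5. Digest muscle for about 1.5 hours and skin overnight, as skin breaks down more slowly.
6. Run the extracts beside a size ladder and choose one with DNA longer than your amplicons. Do not simply pick the most concentrated tube, which may contain hardly any full-length template.
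7. Confirm dolphin DNA by shallow sequencing before setting up the full amplicon set, because microbes can also produce a high band.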